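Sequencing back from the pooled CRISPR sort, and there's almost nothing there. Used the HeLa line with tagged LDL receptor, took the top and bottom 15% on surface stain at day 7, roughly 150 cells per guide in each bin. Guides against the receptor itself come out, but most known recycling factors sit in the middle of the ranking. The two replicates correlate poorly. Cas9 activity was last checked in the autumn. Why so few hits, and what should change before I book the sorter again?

My best bet is that sampling noise is burying modest effects. Receptor guides remove the signal altogether, so they can score in a screen too noisy to detect partial recycling defects. Poor replicate agreement fits that, although it also occurs whenever there is little real signal.

- Coverage is the first thing to fix. At 150 cells per guide, losses during sorting, DNA extraction and PCR matter. Aim for at least 500 per bin, which means sorting over 3,300 cells per guide before losses, so a focused library may be more realistic. Keep 500 to 1,000-fold coverage from transduction onwards, at an MOI near 0.3. Amplify all the DNA, at about 2.5 µg per 100 µl reaction, and sequence to around 500 reads per guide.
- Cas9 activity may have drifted. The receptor hits show that some cells edit, but not how many. Test a guide against a surface protein such as CD81, and reselect or thaw early cells if fewer than about 80% lose it.
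- The stain may mostly reflect receptor expression and cell size. Gate on surface relative to total receptor if your tag allows it, and keep serum and confluence consistent because they affect LDL receptor levels.
- Day 7 may be too early for stable proteins to disappear. Days 10 to 12 may work better, although essential trafficking genes will start dropping out.

Start with the data you have. Many missing or wildly uneven non-targeting guides point to a bottleneck. Even counts with little depletion of essential genes against the plasmid library suggest weak editing or too little time. Rerun the PCR from leftover DNA, because disagreement between preparations of the same sample implicates that stage.

Before booking, knock out SNX17 and CCDC22 individually and stain on days 7 and 12. If they shift clearly, repeat at higher coverage. If they barely move despite good editing, switch to an antibody uptake and recycling assay, since more cells won't fix an insensitive readout.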